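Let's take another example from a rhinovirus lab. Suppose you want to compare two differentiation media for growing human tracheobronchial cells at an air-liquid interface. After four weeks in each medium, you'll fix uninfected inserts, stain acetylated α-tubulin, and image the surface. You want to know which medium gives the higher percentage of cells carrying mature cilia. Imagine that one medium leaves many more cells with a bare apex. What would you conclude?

These images arise because motile cilia are packed with acetylated microtubules. A mature ciliated cell carries a dense bundle of cilia on its apex, so the antibody lights up a tuft.

When does reading tufts get you into trouble? It happens when you ask which lineage an infected cell belongs to. In primary human airway cultures, rhinovirus C replicates largely in FOXJ1-positive cells, and only some of them show tufts. We have that from images, not from counting, and labs don't all agree, so in an infection experiment you assign lineage by FOXJ1 and check the pattern yourself. Perhaps infection shifts the tubulin, or perhaps some of those cells are still immature.

Now look at our example. These inserts are uninfected, so no virus can have moved anything. And we're asking about mature cilia, so a young cell without them belongs outside the count. Under either explanation, the tuft measures exactly what we want. Count the tufted cells, divide by all surface cells, and choose the medium with the higher percentage.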